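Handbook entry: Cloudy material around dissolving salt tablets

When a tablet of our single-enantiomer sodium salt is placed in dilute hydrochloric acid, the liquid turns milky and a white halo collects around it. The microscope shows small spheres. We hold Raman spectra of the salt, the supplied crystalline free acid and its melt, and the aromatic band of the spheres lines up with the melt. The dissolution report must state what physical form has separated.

That band argues only against the crystal forms you measured. Another polymorph can share the melt's band position, and droplets can crystallize while staying round. Test order independently before writing "amorphous."

1. Sample the tablet surface, milky liquid and halo separately, from first clouding onward. Measure immediately while wet, because crystals can develop within minutes, inside or outside droplets.

2. Log pH with each sample, since dissolving salt can neutralize the acid and redissolve the product.

3. Compare whole spectra with all three references, including 2850–3100 cm⁻¹. Amorphous drug should match the melt's broad bands throughout, while shifts or shoulders suggest another form. Average about five differently oriented reference crystals, because orientation alters intensities but not positions.

4. Image every sample by second harmonic generation (SHG), however good the match. This step matters most: enantiopure crystals are noncentrosymmetric and can double the light's frequency, whereas amorphous material gives no bulk signal. Confirm a narrow peak at half the excitation wavelength to exclude fluorescence.

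5. Overlay SHG with Raman images, preferably stimulated Raman for speed, because leftover salt may also be bright.

6. Rotate the polarization over dark regions, since unfavorably oriented crystals can hide. Use polarized microscopy or diffraction if SHG is unavailable or crystals could be centrosymmetric, as many racemates are.

7. Confirm suspected polymorphs by powder X-ray diffraction, noting that drying can change the form. Repeat with fresh tablets, which may give different forms or mixtures.

Report amorphous material only where the whole spectrum matches the melt and a suitable test finds no order. With one band, report that it differs from the reference crystal but cannot distinguish amorphous drug from another crystalline form. Evidence for this error comes from one drug, so its frequency is unknown. These steps check for it in ours.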